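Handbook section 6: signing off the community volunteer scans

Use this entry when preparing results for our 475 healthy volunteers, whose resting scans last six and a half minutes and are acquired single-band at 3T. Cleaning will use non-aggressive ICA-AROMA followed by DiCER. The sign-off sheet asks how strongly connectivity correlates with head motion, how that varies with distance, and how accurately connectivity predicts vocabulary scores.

1. Freeze preprocessing, exclusions and prediction folds, so that runs are comparable.
2. Launch ICA-AROMA about ten times with different seeds. It finds different components each time, changing cohort motion metrics and prediction accuracy. One fixed seed just replays one solution.
3. Take each output separately through regression, DiCER, filtering, connectivity and prediction. DiCER widens the spread, so every repeat must include it.
4. Calculate all three outcomes within each run, because pooling the matrices would hide their variation.
5. Enter each outcome's mean, minimum and maximum on the sheet.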